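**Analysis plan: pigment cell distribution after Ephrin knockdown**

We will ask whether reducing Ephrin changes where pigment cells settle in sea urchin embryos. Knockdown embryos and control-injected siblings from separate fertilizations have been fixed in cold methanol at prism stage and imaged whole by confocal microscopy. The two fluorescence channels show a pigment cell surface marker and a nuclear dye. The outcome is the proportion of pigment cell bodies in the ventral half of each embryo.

**Suitability of the material.** Methanol would be unsuitable for mapping Ephrin itself around the ectoderm. Like routine formaldehyde, it fails to preserve the basal cytonemes on which most of that signal lies, and such mapping needs a 20-minute fixation in formaldehyde with PIPES, EGTA and magnesium (PEM). Our outcome uses only cell bodies, identified by their nuclei and a marker that works in methanol. We will therefore analyze the existing images.

**Scoring.** An observer blind to treatment will divide each embryo into dorsal and ventral halves by morphology. Every nucleus enclosed by marker staining will be counted once and assigned to a half. Embryos that are broken, incompletely imaged or impossible to orient will be excluded, with exclusions reported by group.

**Comparison.** We will model ventral counts out of total counts by mixed-effects logistic regression, with treatment as a fixed effect and fertilization and embryo as random effects.

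**Reporting.** We will give the odds ratio and its 95% confidence interval, together with total pigment cell numbers, so that redistribution can be distinguished from cell loss.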